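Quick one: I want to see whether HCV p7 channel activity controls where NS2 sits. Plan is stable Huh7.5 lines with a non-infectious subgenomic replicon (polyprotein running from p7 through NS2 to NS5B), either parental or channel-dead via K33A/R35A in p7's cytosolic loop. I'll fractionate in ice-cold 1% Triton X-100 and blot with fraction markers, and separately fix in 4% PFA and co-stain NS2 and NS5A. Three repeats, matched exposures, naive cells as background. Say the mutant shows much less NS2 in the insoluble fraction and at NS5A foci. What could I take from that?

Cold Triton can reorganise membrane lipids, and PFA can mask epitopes, but both lines get the same treatment, and these unrelated artefacts are unlikely to produce the same large loss.

The component with a serious second effect is the mutation. K33 and R35 help keep the loop cytosolic and orient p7's two helices. The second helix also provides the signal for p7–NS2 cleavage and positions NS2's N terminus. Removing both charges can therefore disturb insertion and processing, leaving precursor or unstable NS2, or alter p7–NS2 contacts. That is likely enough to explain your whole result. Replication needs only NS3–NS5B, so selection and NS5A staining could look normal while NS2 is depleted. Both readouts would then fall together, and neither fraction markers nor naive cells would tell you why.

You could conclude that an intact p7 loop matters for NS2 abundance or targeting, but not that channel activity does. Blot whole lysates for mature NS2 and p7–NS2 relative to NS5A, and express insoluble and focal NS2 as shares of the total. Then treat the parental line with a p7 inhibitor known to work on your genotype. If NS2 stays put under effective blockade, as I'd expect, that favours a structural role for p7.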